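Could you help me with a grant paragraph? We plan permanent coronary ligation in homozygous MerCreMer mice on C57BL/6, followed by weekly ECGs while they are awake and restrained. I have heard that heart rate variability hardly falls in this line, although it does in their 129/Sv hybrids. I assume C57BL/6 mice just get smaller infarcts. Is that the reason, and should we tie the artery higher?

Infarct sizes are similar in the two lines, so leave the ligature where it is. Under restraint, your line shows little change in variability after infarction. The heterozygous hybrids start three to four times higher and drop roughly 60–80% below unoperated controls, counting any effect of surgery.

The baseline gap is at least partly autonomic, but the reason for the different responses is unsettled. Strong sympathetic drive and weak vagal tone may hide the change in restrained C57BL/6 mice. Or hybrids may just become sicker, as their ventricles dilate more and more of them die. Offer both as possibilities in the grant.

Results differ between labs, so propose a check before the main cohort. Record ten minutes of ECG on day 7 in your own infarcted and sham mice. Compare the standard deviation of RR intervals and the root mean square of their successive differences. If these clearly fall, keep your line. If they don't, with confirmed infarcts and enough animals, pilot C57BL/6 × 129 F1 hybrids with shams, budgeting to lose about half of those infarcted.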